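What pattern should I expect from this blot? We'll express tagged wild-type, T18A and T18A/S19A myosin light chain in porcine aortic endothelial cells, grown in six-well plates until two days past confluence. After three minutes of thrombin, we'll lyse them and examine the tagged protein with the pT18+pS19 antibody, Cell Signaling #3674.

Using a marker in new territory raises the question of whether anything else there shares what it recognises. Genes used to target mouse brain microglia, for example, also mark certain lung macrophages, which get removed along with them. Such confusion needs a second bearer of the marker to be present. For this antibody on blots, that is the S19A mutant phosphorylated only at T18, which gives a band despite having one phosphate.

Your panel has no S19A single mutant, and both your mutants lack T18, so neither can make that form. The straightforward prediction holds. Run the blot as planned, and expect a tagged band for wild type and none for T18A or T18A/S19A.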